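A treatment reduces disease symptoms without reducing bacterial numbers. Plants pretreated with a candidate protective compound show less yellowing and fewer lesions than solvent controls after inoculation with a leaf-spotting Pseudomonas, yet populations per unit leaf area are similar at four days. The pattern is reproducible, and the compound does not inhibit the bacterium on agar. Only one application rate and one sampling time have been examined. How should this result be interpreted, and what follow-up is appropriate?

This suggests increased tolerance, meaning less damage for the same bacterial load, although a single late count could hide an earlier delay in growth.

1. Count bacteria on days zero, one, two, four and six, using a low inoculum and sampling without regard to lesions. Lower early counts would indicate transient resistance.

2. Test three or four rates, including uninfected plants, since a higher rate may also restrict growth.

3. Measure chlorophyll, lesion area and ion leakage blind. Less damage at equal populations throughout supports tolerance.

4. If tolerance holds, test whether the compound delays dark-induced senescence or blocks toxin action. For a coronatine producer, compare responses to the purified toxin.

For now, report it as symptom reduction, bearing in mind that treated plants may remain a source of inoculum.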